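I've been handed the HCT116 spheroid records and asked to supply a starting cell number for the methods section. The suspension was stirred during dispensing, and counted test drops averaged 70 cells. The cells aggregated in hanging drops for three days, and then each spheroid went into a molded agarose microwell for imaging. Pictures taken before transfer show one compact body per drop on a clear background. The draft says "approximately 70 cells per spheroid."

Molded agarose makes me pause, so I should work out whether it matters here. When loose cells have to settle down a wall roughened by demolding, a sizable share can catch there and stay for days. The remainder still make a convincing spheroid, and the seeded count overstates what went into it. For that arrangement I would want images of the whole wall and would subtract the stragglers.

These cells, though, came together in hanging drops. They sank to the bottom of a smooth liquid surface, with no gel wall to pass. By the time they met agarose they were already spheroids, so the condition of those wells cannot have changed how many cells they began with. The pictures before transfer agree with that.

The ordinary figure is the right one, then, and delivery was counted directly. I'll write, "Spheroids were initiated from approximately 70 cells per hanging drop and transferred to agarose microwells on day three." I'll add the standard deviation from the existing test-drop counts and send the section back.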